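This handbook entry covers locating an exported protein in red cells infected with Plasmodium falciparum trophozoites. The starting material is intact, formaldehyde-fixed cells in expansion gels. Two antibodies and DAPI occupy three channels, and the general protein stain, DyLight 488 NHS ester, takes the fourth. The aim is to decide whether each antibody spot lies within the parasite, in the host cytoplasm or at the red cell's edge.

1. After blocking, primary antibodies and washing, dilute the ester to 10 µg/mL in 3% BSA/PBS with secondaries and DAPI. This outlines red cell, parasite and nuclear membranes. Plain PBS highlights dense organelles instead, even in blocked gels.
2. Shake gently for 2.5 hours at room temperature, covered to prevent bleaching.
3. Wash in PBS with Tween-20 to remove free dye, then re-expand in water.
4. Compare boundaries against a piece stained in plain PBS before assigning spots, because supporting evidence is limited.
5. Record the diluent, since interpretation depends on it.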